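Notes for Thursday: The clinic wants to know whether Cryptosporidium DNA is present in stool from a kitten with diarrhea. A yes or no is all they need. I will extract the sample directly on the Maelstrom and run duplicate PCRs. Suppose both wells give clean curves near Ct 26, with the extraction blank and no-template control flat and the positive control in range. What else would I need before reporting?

Two clean curves with flat blanks make this a clear positive, and that settles the clinic's question.

I do have reason to be careful with cat stool on this instrument. Direct extracts can carry enough inhibitors to hold a Cryptosporidium PCR back by roughly six cycles, so a real infection can read as negative. If these wells were flat, I would compare a target spike in the extract with the same spike in water. Strong inhibition would send me to a paired pilot of the chloroform:methanol wash before extraction.

But inhibition delays or suppresses a signal, and it cannot account for this one appearing. If the extract is inhibited, the true amount of target is greater than the Ct suggests, and the answer is yes. If it is uninhibited, the answer is also yes. Nobody is asking me to estimate parasite load, so an earlier Ct from a washed aliquot would change nothing in the report.

I will keep the direct extraction, confirm the controls, and report Cryptosporidium DNA as detected.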